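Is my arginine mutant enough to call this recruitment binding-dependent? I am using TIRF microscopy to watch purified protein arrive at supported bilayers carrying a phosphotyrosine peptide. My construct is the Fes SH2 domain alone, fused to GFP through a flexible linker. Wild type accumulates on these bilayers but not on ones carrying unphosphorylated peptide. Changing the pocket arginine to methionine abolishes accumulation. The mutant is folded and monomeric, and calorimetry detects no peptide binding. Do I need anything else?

Your controls are sufficient, and the ordinary reading is right.

This substitution needs extra care when the readout is the activity of a kinase that its own SH2 domain helps to activate by direct contact. Removing the arginine can leave the domain folded while altering that contact surface, even with no ligand around. Lost activity then has two possible causes. In that setting you would compare ligand-free ¹H-¹⁵N HSQC spectra of the wild-type and mutant domains and see whether the changes reach the interdomain interface.

Your construct, however, contains only the SH2 domain and a flexibly attached fluorescent tag. There is no kinase domain in the chamber, so there is no activating contact to lose. You are measuring binding itself, and the unphosphorylated bilayer supports the same conclusion without relying on any mutation.

Go ahead and compare the two proteins at equal concentration with the same illumination, subtract the background, and repeat on independent bilayers. Report that recruitment depends on phosphotyrosine recognition by the SH2 pocket.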